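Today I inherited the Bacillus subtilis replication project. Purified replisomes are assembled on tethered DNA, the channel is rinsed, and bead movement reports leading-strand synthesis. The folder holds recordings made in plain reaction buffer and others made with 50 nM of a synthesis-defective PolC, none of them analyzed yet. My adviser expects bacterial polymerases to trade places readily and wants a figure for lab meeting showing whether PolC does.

A quick two-bar figure could declare PolC immovable when two effects have simply cancelled. Defective PolC might evict the working copy, but it might also brace the helicase. With bracing alone, runs would actually grow.

My model is L ≈ v/(k₀(c) + k_ex·c): length equals speed over the sum of spontaneous stopping and displacement at competitor concentration c. I have no grounds for holding k₀ constant, so here is my plan.

First, and above all, I need recordings with 50 nM functional PolC. Defective falling short of functional would suggest exchange. Both beating buffer by the same margin would suggest support that requires no catalysis. I must verify that our mutant's exonuclease is disabled as well.

Second, I will watch the helicase unwind with and without the mutant, leaving out functional polymerase. Greater distances would support bracing, and I will learn which speeds signify unwinding alone.

Third, I will split traces wherever speed stays under a tenth of the mean for at least three seconds, keeping both segment lengths and overall lengths. Idle tethers will set my resolution, and bins below it stay out of the exponential fits. A baseline near that floor would make any fold gain shaky.

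Fourth, I will search the mutant recordings for synthesis resuming after a pause, which would mean the original PolC never left.

Fifth, I will build forks on the mutant and offer functional enzyme. No recovery would count against swapping.

Sixth, I will sample a bulk reaction over time under saturating mutant. Ordinary growth ending near our unchallenged overall bead length, with identical proteins, would show that the mutant competes and probably just occupies vacancies. That is different from eviction, because those runs were over anyway.

Bracing is only a hypothesis for Bacillus, and beads will not show extra PolC binding directly. My caption will cover only the leading strand at the concentrations I test.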